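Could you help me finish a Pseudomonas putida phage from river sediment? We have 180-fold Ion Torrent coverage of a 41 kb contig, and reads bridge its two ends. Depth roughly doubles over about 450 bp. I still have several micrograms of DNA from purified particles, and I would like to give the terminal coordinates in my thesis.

The natural first move is to find where read edges pile up and call those bases the ends. That only gives candidates. When a library underrepresents a tip, the pile-up and coverage step retreat together, so they can agree and still be some 75 bp short. That would be a substantial part of your repeat.

First, divide mean depth in the next 100 bp by that in the previous 100 bp at every base. Find a maximum above 1.8 followed by a minimum below 1/1.8, each with one window above 1.8 times the genome mean. Choose the strongest read-edge peak near each.

Then do the decisive experiment, which is run-off Sanger sequencing of your particle DNA. Prime outward from within the repeat, 150–250 bp from each candidate, and read well past it. The terminus is the base preceding an extra A where the signal roughly halves. Do both ends, because one can be exact while the other is wrong.

If the thesis is due first, report approximate coordinates and a likely minimum length. The 75 bp figure is too thinly supported to serve as a correction.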